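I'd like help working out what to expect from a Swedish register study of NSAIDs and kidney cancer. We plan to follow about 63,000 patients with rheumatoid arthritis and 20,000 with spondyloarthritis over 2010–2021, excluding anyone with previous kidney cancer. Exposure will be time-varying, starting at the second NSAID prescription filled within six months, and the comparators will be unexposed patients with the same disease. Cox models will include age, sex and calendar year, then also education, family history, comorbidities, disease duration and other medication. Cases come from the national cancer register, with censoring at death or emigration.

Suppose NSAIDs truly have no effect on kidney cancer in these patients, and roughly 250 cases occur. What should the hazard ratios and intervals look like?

Smoking is missing from your covariates, and it is an established cause of kidney cancer. To distort the result, though, it must differ substantially between NSAID users and non-users with the same disease, after adjustment for age, sex, education and comorbidities.

Its effect on kidney cancer is modest, roughly 1.5-fold for current smokers. If 30% of users smoked against 20% of non-users, the spurious hazard ratio would be 1.15 divided by 1.10, or about 1.05. Even 40% against 20%, an unlikely gap within one diagnosis, would give only about 1.09. Education and comorbidities should absorb some of that. The remainder is small beside your sampling error, so it does not change what you should expect.

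The hazard ratios should be near 1, with intervals that usually include it. Their width depends mainly on case numbers, since the standard error of the log hazard ratio is roughly the square root of (1/exposed cases + 1/unexposed cases). With 250 cases split evenly, that is about 0.13, giving a 95% interval of roughly 0.78–1.28 around an estimate of 1.00. If only a quarter of cases are exposed, it widens to about 0.75–1.33.

Analysed separately, the larger and older rheumatoid arthritis cohort might contribute 200 cases, giving roughly 0.75–1.3, and spondyloarthritis might contribute 50, giving roughly 0.6–1.7. The fuller adjustment will probably move the estimates only slightly and widen the intervals a little.

A pooled estimate of 0.9 or 1.15, or a spondyloarthritis estimate of 1.3, would therefore be unremarkable under no effect. A pooled result close to 1 would argue against an increase much above 30%, while leaving a 10–20% increase unresolved.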